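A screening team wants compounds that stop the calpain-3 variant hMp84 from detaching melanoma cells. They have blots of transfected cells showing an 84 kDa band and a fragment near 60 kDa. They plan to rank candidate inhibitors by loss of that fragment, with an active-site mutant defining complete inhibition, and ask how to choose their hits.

The telling detail is that this splice variant is being scored as though it behaved like muscle calpain-3.

**1. Will the mutant lack the fragment?**
It probably will not. Mutation removes only self-cleavage, and other proteases may still cut. Expect substantial full-length protein and similar fragments from both constructs, although essentially only the wild type causes detachment.

**2. How would that affect the ranking?**
Effective inhibitors could leave the fragment unchanged and be discarded.

**3. How should hits be chosen?**
Use substrate cleavage, supported by reduced detachment. Evidence on this variant is thin, so first blot both constructs together.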